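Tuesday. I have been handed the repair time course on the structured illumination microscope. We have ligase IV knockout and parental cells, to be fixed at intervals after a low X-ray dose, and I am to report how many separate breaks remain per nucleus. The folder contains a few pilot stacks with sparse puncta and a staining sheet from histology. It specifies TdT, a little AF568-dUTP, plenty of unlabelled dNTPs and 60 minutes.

What has to happen for a break to enter my table? Its tail must contain at least one dye. Histology can ignore that, because an apoptotic nucleus lights up with only some of its ends labelled. I can't. If TdT takes natural nucleotides much faster than the bulky one, as it seems to, this sheet will give me invisible tails, and I could mistake unlabelled breaks for completed repair. No reconstruction will recover them.

So I'll put the dye in excess and give it time. Each pre-extracted, fixed and washed coverslip gets 100 µL of reaction buffer with 50 µM AF568-dUTP, 10 µM total dNTPs and about 4 µL of kit TdT. It stays at 37 °C for 12 hours in a dark, wet box, followed by three PBS washes and a 30-minute block.

Those amounts rest on one lab's qualitative tuning. Before the time course, I'll vary dNTPs and duration on equally irradiated coverslips, looking for background-subtracted counts that stop rising while the no-TdT sample stays nearly empty. Brightness comes second. Even then I'll report relative counts, since I won't know my detection efficiency.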